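Can a count be highly repeatable and still too high?

Microbiologists count Pseudomonas colonies that clear milk agar as cooperators in digesting protein. Some clear it perfectly well but borrow a second essential enzyme from their neighbours. They will be miscounted on every replicate plate, because clearing mostly reveals the first enzyme.

Parasitologists count malaria parasites bearing an early sexual marker. Within the cycle in which young parasites get a dihydroartemisinin pulse, that fraction can climb with no gain in developing sexual forms, possibly because the drug turns on only part of the programme.

Both counts take a part for the whole, which repetition cannot correct.

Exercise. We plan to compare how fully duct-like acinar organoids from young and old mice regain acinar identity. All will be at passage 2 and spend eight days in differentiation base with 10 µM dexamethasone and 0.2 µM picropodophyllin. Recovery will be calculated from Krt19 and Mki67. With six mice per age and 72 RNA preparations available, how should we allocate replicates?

Solution. First ask what would be replicated. This score also takes an initial change for the whole process, and will stay favourable if later steps stall. The two falling markers match the cleared agar and the stain, while enzyme induction matches the untested remainder. Both ages could seem well recovered when neither is.

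In this system the schedule itself holds cells back, for reasons still unknown. The drugs trigger redifferentiation, but keeping them past day 4 curbs the rise in Amylase and Cpa1 even though Krt19 and Mki67 decline.

Therefore dose on days 0 and 2, and change the medium completely to base without either drug on days 4 and 6. Take duplicate wells per mouse on days 0, 4 and 8, making 72. Treat mice as the replicates, and compare Amylase and Cpa1 induction.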